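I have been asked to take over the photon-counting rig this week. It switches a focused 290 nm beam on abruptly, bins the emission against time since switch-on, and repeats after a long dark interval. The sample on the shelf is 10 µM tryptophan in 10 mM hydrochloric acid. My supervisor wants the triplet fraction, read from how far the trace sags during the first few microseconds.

Tryptophan in unbuffered acid gets brighter from roughly 0.5 to 10 µs after strong excitation begins. That happens in the solution, so recording in real time will not spare me. The sag I am meant to measure would be partly filled in, or even reversed.

The probable explanation is that the carboxyl pKa falls from around 2.5 to around 1 on excitation. Weakly emitting cations shed a proton and become brighter zwitterions, which take about a microsecond to revert. Unfortunately, the triplet lives about that long in air.

So I need faster proton exchange. I will remake the sample with 40 mM HEPES and bring it back to pH 2 with HCl. It feels odd to choose HEPES at that pH, but it should cut the exchange time to about 30 ns.

Since the mechanism is inferred and my rig is different, I will try 0, 10, 20, 30 and 40 mM at maximum power. Merely seeing a sag is insufficient. I want the last traces to overlap before I fit its depth.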